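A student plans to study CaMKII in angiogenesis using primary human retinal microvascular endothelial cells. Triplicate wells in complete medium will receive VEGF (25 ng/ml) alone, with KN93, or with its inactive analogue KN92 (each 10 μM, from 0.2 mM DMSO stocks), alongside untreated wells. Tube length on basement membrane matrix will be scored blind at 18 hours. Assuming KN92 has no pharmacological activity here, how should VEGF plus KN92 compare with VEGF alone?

If KN92 is pharmacologically inactive, it should leave the VEGF response intact, provided that adding it changes nothing else in the well. It arrives dissolved in DMSO, however, and the VEGF-only wells receive none, so the amount of solvent needs working out.

Going from a 0.2 mM stock, which is 200 μM, to 10 μM is only a 20-fold dilution. Each drug-treated well will therefore contain 5% DMSO by volume, or roughly 0.7 M. Endothelial assays normally keep DMSO at about 0.1%, where it has little effect, and this is fifty times that. At 5% for 18 hours, DMSO disturbs membranes and the cytoskeleton, impairs spreading and migration, and is likely to kill some of these primary cells. Tube formation depends on cells attaching, elongating and moving together, so it should be strongly impaired. Blind scoring and triplicate wells will measure that impairment faithfully without revealing its cause.

The KN93 wells contain the same 5% DMSO. Comparing KN93 with KN92 is therefore matched for solvent, but if networks have largely collapsed in both, there will be little room to see an effect of CaMKII inhibition. The student could wrongly decide that KN93 is acting nonspecifically or that CaMKII is irrelevant. Adding a 5% vehicle control would expose the problem but would not rescue the assay.

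The remedy is to prepare 10 mM stocks and dilute them 1:1,000, giving 0.1% DMSO, and to include the same 0.1% in the VEGF-only and untreated wells. Under those conditions, VEGF plus KN92 should match VEGF alone.

As the experiment is planned, VEGF plus KN92 should give markedly less tube length than VEGF alone, quite possibly less than untreated wells, with rounded cells and fragmented networks caused by the 5% DMSO.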